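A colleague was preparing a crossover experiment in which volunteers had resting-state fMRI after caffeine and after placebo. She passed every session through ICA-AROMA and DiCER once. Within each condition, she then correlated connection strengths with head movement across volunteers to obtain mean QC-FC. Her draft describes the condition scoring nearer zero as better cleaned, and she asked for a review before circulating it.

That ordering could reverse with the very same scans. AROMA's random initialization alters what gets removed, DiCER compounds the alteration, and pooling volunteers does not cancel it. Pairing sessions cannot help, because each has its own decomposition. Please process both conditions about ten times with different recorded seeds, refitting everything from the ICA onward. Calculate QC-FC and the difference between conditions within each repetition, then give their means and ranges. If the cleaner condition changes between repetitions, the draft should say so.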